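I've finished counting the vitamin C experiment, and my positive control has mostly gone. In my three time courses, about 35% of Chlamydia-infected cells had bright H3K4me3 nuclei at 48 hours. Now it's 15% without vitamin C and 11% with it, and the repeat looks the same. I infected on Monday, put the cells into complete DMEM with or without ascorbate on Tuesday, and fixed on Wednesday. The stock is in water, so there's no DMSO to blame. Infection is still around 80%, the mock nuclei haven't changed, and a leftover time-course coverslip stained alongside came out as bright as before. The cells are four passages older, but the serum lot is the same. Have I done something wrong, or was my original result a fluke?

Probably neither. My best bet is Tuesday's medium change, assuming your time courses ran without one. In Chlamydia-infected cells, refeeding at 24 hours can by itself partly suppress H3K4me3 hypermethylation at 48 hours. It may restore the demethylase cofactors iron and α-ketoglutarate, though the mechanism is uncertain. Three time courses make a fluke unlikely, and the old coverslip clears your staining.

From one infection, compare untouched wells, fresh medium at 24 hours, and spent medium removed and returned. Alongside, spike freshly made 100x ascorbate or water into the existing medium. If only refeeding lowers your control, you have both your explanation and your vitamin C comparison. I wouldn't interpret 15% versus 11% yet. The comparison is fair, since both were refed, but there's little signal left for vitamin C to reduce. Keep untouched infected wells in every run to catch that loss.

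If untouched wells are also low, thaw earlier cells. Meanwhile, compare inclusion sizes on your existing coverslips and check Tuesday's DMEM for antibiotics, since methylation tracks bacterial load and 80% infection can hide stalled development.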